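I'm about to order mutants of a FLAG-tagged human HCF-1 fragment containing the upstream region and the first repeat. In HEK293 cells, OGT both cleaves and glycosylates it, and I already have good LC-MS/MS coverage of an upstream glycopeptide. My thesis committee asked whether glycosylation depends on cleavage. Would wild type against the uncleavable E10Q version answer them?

No, because E10Q binds UDP-GlcNAc-loaded OGT more tightly and can lower glycosylation by itself, probably by trapping the enzyme. Disrupt docking instead: change repeat threonines 17, 19, 21 and 22 to alanine, keeping glutamate 10. Delete the repeat in a second construct. The upstream region will still recruit OGT. Verify that neither is cut, then compare their glycoform fractions with those of wild-type precursor and product. Matching distributions argue that cleavage contributes little, whatever E10Q shows. The artifact's size is poorly established, so judge any E10Q decrease against your replicate scatter.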